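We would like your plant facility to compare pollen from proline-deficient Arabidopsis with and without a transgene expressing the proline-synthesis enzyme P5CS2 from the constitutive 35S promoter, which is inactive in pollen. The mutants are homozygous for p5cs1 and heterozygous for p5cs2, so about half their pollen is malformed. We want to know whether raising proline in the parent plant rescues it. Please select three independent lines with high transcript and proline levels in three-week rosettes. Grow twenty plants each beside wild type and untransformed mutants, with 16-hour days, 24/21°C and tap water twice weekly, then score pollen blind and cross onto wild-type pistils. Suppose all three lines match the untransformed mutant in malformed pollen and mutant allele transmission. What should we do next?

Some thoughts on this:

A negative result counts against rescue by the parent only if the experiment could detect rescue and the extra proline was present where pollen develops. Detection looks ample. Even with a standard deviation of ten percentage points between plants, twenty plants per group give a standard error on the difference of about three points, against a possible fall of nearly fifty. Full rescue would also move mutant allele transmission toward half, which a hundred genotyped progeny would measure with a standard error of five points.

Insertion effects are also an unlikely explanation. If one insertion in ten happened to damage pollen enough to hide rescue, three independent lines would all do so about once in a thousand trials. The long days and 24/21°C are well short of pollen-damaging heat, and wild type would expose any general growth problem.

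The larger gap lies between the tissue used for selection and the tissue that feeds pollen. Lines are chosen on three-week rosettes, whereas the scored pollen develops perhaps two or three weeks later. Proline can turn over in hours to days, so an early surplus need not persist, and 35S transgenes can become silenced with age, sometimes suppressing the native gene too. The promoter is also weak in the tapetum, which nourishes the microspores. Moreover, unstressed leaves hold roughly one micromole of proline per gram or less, and flowers normally hold several times more. Even a tripled leaf pool could therefore add little to the anther's supply. All three lines share this risk, so their agreement does not reduce it.

The next step is to measure free proline and P5CS2 transcript in developing anthers from these lines, beside untransformed mutants and wild type, before concluding that pollen must make its own proline. Failed delivery is quite plausible, though unproven. Clearly elevated anther proline would support the reading that surrounding tissue cannot compensate, while unchanged or lower levels would mean that rescue by a better local supply remains untested.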